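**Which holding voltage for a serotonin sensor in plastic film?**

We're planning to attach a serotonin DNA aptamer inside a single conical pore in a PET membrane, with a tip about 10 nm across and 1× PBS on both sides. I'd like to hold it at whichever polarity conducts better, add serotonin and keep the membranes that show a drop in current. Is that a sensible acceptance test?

**Best answer**

That test could reject good membranes for two reasons: you may be watching the wrong branch, and you may be waiting for the wrong sign.

In roughly 10 nm quartz nanopipettes in 1× PBS, serotonin and dopamine aptamers give their response on the low-current branch, with the pipette positive relative to the bath. Serotonin raises its sensor's current there and weakens rectification. Dopamine, despite having the same charge, lowers its sensor's current and strengthens rectification.

PET has a different surface and geometry, and it is unproven whether the pattern carries over. Use it as your starting point, as follows.

1. Keep the 10 nm tip if your aptamer layer is about 5 nm thick. Don't widen it to gain current, since in quartz the dopamine response vanishes at 20 nm.
2. Prepare matching pores with a scrambled sequence.
3. Define voltage as the wide side relative to the tip side, which corresponds to pipette relative to bath.
4. Sweep from −0.5 to +0.5 V in several successive blanks. Identify the branch with less current and note the drift at both ends. If the pore doesn't rectify, there is no low-current branch to favor.
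5. Repeat at a few serotonin concentrations, working upward from very dilute standards. Find your own range, bearing in mind that the quartz dopamine sensor already saturates around 1 nM in PBS.
6. At each end of the sweep, calculate (I − I_blank)/I_blank. Inspect the low-current side first, and let the data give you the sign.
7. Look for a concentration trend that exceeds blank drift at that polarity and is missing from the scrambled pores.

Accept membranes that pass step 7, whether their current rises or falls. Calibrate at the 0.5 V end of the low-current branch unless your sweeps show a clearer specific response elsewhere.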